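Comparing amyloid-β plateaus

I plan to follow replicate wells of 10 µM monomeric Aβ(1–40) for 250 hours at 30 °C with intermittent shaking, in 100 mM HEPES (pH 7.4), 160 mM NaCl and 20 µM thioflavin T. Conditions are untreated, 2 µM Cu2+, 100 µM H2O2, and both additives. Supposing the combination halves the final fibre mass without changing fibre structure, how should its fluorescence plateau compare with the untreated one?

If this comparison were to mislead you while the single-additive wells looked fine, the cause would have to be something that needs both reagents. The obvious candidate is copper reacting with peroxide to generate radicals that destroy thioflavin T. Neither control would reveal that, and the lost signal would look like lost fibre.

There is enough peroxide on paper, at five equivalents per dye molecule, but the oxidant has to reach the dye. With a fivefold excess of peptide, the copper will be largely bound to Aβ, so radicals will tend to attack nearby residues, particularly the coordinating histidines. Any hydroxyl radicals that escape meet 100 mM HEPES, an effective scavenger present in 5,000-fold excess over the dye. Even if all the peroxide became free radicals, simple competition would cost roughly a few hundredths of a micromolar of dye. Secondary buffer radicals and oxidation close to the fibres could add to that, but you would need to lose many micromolar to mimic a halving, since only a small part of the 20 µM dye is bound. That seems unlikely, even over 250 hours.

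Bound copper could also quench the fluorescence. At 0.2 equivalents I would expect a modest effect at most, and your copper-only wells would expose a large one. With fibre structure unchanged, as you suppose, the signal per unit of fibre should therefore be similar across conditions.

The combination should plateau at roughly half the untreated fluorescence, after subtracting the dye-only background. Compare the curves once each has levelled off, since the additives may also change the lag time. If you want direct reassurance, add fresh dye to both sets of wells at the end, which should leave their ratio about the same.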